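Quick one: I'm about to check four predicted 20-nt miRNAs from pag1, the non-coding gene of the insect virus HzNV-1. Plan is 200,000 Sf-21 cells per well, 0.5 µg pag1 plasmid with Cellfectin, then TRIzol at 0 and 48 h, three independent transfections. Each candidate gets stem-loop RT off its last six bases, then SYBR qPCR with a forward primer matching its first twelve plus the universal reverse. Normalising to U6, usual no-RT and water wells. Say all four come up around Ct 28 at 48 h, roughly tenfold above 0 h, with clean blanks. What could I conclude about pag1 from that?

Let's ask what stem-loop qPCR was built for. It quantifies known mature miRNAs, which have a defined 3′ end and are usually plentiful relative to their precursors. The stem favours priming at that end, and the original format adds a probe. Here we have only predicted ends, SYBR detection and a long transcript expressed from a transfected plasmid.

Now let's draw our amplicon. Twelve bases come from the forward primer and six from the RT primer, leaving just two that the template alone supplies. Any pag1 breakdown fragment ending near the right place can give the same product, and so can the intact transcript through less efficient internal priming. Even if that is a hundred to a thousand times less efficient, as a rough estimate, an abundant transcript could readily give Ct 28. All four signals would then rise together as pag1 RNA accumulates, without any miRNA processing. Melt curves or sequencing the product would barely help, since the primers write most of it.

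We also have the baseline to explain. Tenfold below Ct 28 is about Ct 31, in cells that should not yet contain pag1 RNA, so the assay is probably picking up host RNA or RT-dependent primer products. That background could shift with 48 hours of growth and Cellfectin exposure. Clean no-RT wells argue against plasmid carryover, but neither blank tests these routes.

So we could conclude that signal rises after transfection, consistent with pag1 being transcribed, but not that pag1 makes any of these four miRNAs. For that, we need a discrete species of about 20 nt on a small-RNA northern, or small-RNA sequencing showing sharply defined 5′ ends from a hairpin, against a 48 h empty-vector control. Loss on Dicer-1 knockdown or hairpin disruption would then support miRNA processing, while spiking full-length pag1 RNA into control RNA would show how much qPCR signal arises without it.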